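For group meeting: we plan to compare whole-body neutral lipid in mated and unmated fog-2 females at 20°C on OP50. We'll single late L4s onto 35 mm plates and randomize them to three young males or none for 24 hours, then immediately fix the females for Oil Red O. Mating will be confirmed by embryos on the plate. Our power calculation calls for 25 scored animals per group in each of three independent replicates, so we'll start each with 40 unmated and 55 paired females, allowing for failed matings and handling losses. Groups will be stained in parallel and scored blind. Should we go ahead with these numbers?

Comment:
To reach 25 scored animals, we can lose 15 of the 40 unmated females and 30 of the 55 paired ones. Suppose a quarter disappear through wall climbing, washes and poor mounting. That leaves 30 unmated animals, and if a fifth of the pairings also fail, 33 mated ones. At that handling loss, mating success would have to drop to about 60 percent before we fell short, which would be poor for three young males on a small plate.

We should ask whether embryos on the plate faithfully report mating, since a female inseminated just before collection would not yet have laid. Late L4s at 20°C molt within a few hours, however, leaving much of the day for mating and laying. Because fog-2 females make no sperm, embryos cannot come from selfing, and their shells distinguish them from unfertilized oocytes. Missing a few late maters only uses some of our surplus.

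Then there is what the stain will count. Unmated females retain stacked oocytes and yolk, while mated females carry embryos and have already exported some lipid in eggs. That would complicate a claim about intestinal stores, but we are asking about the whole body, so retention and export belong in the answer. Eggshells might reduce staining of the embryos still inside, a reason for modesty about a tiny difference, though additional animals would do nothing to change it.

Could Oil Red O intensity flatten out and hide an effect? Very dense staining does compress differences, but these are first-day adults on ordinary OP50, with little time to build extreme stores. We want a relative comparison, and parallel staining with blind scoring supports that, while three independent replicates will show whether it holds across batches.

None of this undermines the allowances we have made, and we can be fairly confident of meeting the target. We should go ahead with 40 unmated and 55 paired females per replicate, as planned.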